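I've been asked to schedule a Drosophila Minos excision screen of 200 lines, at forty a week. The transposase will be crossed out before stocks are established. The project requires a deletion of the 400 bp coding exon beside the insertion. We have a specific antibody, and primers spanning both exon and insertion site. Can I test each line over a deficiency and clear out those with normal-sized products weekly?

Continued hopping is no worry, since the transposase will be gone.

I am, though, discarding on one fixed criterion, which loses true cases whenever some lack the required feature. In a general hunt for nulls that matters: a Minos line can have intact exons, a normal band and no detectable protein.

But my target is the missing exon itself. Deleting 400 bp will shorten the product or remove a primer site, and an exon-intact line is no use to this project, whatever its protein level.

So PCR comes first, as usual. I'll book five weekly batches, discard normal-sized lines as I go, and map the breakpoints of those with short or reproducibly absent products.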